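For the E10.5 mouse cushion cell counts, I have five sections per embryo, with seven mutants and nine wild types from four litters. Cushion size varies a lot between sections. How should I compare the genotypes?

Use the embryo as your unit, so the comparison is seven against nine, and account for litter. Reduce each embryo's five sections to one value, then fit a linear model with genotype and litter as fixed effects. In R, that is lm(value ~ genotype + litter). Report the genotype difference with its 95% confidence interval, and plot one point per embryo, coloured by litter.

Decide first what that value should be. If you are asking whether mutants have fewer mesenchymal cells, use mean count per section, provided the sections cover equivalent levels in the same plane. Alongside it, report mean cushion area and density, calculated as summed cells divided by summed area. Density alone can hide a phenotype, because a cushion half the size with half the cells looks normal. Keep atrioventricular and outflow cushions separate.

Variation between sections is expected as you cut through a cushion. If your five are evenly spaced through its whole length, estimate volume as summed area multiplied by the distance between sampled sections. If they were picked by eye, match them using anatomical landmarks or, better, resample the series at a fixed interval from a random start, counting blind to genotype.

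A negative binomial mixed model on the section counts is a good alternative if sections are missing or you want to adjust for anatomical level. Include genotype, litter and a random intercept for embryo, adding log area as an offset only when testing density. With five sections from every embryo, it will usually agree with the simpler analysis.

Check that each litter contains both genotypes, since only those litters inform the adjusted comparison. Also compare somite counts if you have them. Cushions fill quickly around E10.5, so a slight delay can resemble an EndMT defect, and a second analysis adjusting for somite number helps distinguish the two.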